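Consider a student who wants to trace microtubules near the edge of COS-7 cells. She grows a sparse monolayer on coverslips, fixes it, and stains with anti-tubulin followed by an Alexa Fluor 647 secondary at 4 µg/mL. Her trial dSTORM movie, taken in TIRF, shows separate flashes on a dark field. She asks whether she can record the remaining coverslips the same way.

Most people would keep the standard stain and start recording, and here they would be right. Ordinary secondary concentrations can spoil dSTORM in intact plant roots, where walls force deeper illumination and excess dye produces haze and overlapping blinks. Diluting to around 0.04-0.1 µg/mL can help there, although results vary between labs and need checking by titration. But her thin cells lie directly on glass, within reach of TIRF, and her flashes are already separate. She should keep 4 µg/mL, fit single emitters, and confirm that the filaments are continuous.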